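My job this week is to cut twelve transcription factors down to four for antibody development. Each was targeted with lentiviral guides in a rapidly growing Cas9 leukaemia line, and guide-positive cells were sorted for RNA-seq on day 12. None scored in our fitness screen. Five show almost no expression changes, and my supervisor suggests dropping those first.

I cannot eliminate those five yet. In dividing pools, a broad response at days 3–5 can disappear by about day 7, possibly because functional cells take over or knockouts compensate. Neither sorting nor a clean fitness screen excludes this, so our ranking could discard the strongest regulator. I will mark the five as unresolved, repeat the panel with a day 4 harvest and same-day controls, and rank on changes shared across guides. Labs differ on whether such fading occurs, so I will carry some cells to day 12 to check.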